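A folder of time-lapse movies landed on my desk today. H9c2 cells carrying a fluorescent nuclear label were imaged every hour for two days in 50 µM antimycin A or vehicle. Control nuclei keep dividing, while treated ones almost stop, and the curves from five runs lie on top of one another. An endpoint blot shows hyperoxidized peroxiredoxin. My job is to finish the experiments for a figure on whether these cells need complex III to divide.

Most people would first track more cells or film a sixth run. If the drug comes from the same vial, that only describes the vial more precisely. Antimycin is a fermentation-derived mixture, and at this dose one lot can stop H9c2 division while others hardly slow it. Both kinds can hyperoxidize peroxiredoxin, so the blot cannot settle this. Above all, I need different lots under the microscope together.

1. I will record our lot number, save the remaining stock, and bring the total to about three distinct lots from at least two suppliers.
2. Each independent run will carry vehicle and a dose series of every lot. Oxygen consumption on sister plates, early and at 48 hours, will show whether respiration stays blocked.
3. I will seed sparsely, because a new lot may let the wells fill like controls. I will use one serum batch and then confirm in a second, since serum can alter sensitivity.
4. I will count nuclei, calculate doublings as log2(last count/first count), and report each lot's difference from vehicle separately. Antimycin enlarges these cells, so confluence could mislead me. Endpoint EdU will measure DNA synthesis, and Annexin V/7-AAD will look for mild death.
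5. I will run ATF4, CHOP and HO-1 for all lots on one blot. Unusually strong induction is a warning, although there is no validated cutoff.

The figure can credit complex III only if the lots agree at doses that block respiration, ideally with myxothiazol agreeing too. If cells keep dividing under any lot that blocks respiration throughout, inhibition alone is insufficient in our conditions, and I will show the conflicting curves unpooled.

The evidence on lot differences is thin. I do not know how common they are, what causes them, or whether lower doses avoid them, so our own dose series will have to guide us.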